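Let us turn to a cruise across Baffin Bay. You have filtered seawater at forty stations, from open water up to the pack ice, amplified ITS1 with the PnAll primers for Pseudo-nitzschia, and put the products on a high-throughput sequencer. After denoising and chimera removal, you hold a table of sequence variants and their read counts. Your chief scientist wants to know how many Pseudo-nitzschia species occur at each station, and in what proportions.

A table like this arises because PCR copies whatever the primers bind, and the sequencer reads whatever was copied. Although PnAll is called genus-specific, it matches Fragilariopsis oceanica perfectly, and that diatom is common in Arctic water. Its product is 190 bp long, so it passes your length filter.

Think what happens if you accept every row. Two real species become three. If the intruder supplies half the reads, every true proportion is halved. And since it favors cold, salty water, you may draw a convincing gradient that belongs to another genus.

So identify first, and count afterward. Compare each variant with references that include other polar diatoms, and label it confirmed Pseudo-nitzschia, non-target or unassigned. Count confirmed species, merging variants of the same species, and add unknowns only for an upper estimate. Divide each species' reads by the confirmed Pseudo-nitzschia reads, and report the other two groups as shares of all reads. Then see whether adding the unknowns to that denominator alters your story. Remember, too, that these are proportions of amplified copies. Claims about cells need microscopy.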